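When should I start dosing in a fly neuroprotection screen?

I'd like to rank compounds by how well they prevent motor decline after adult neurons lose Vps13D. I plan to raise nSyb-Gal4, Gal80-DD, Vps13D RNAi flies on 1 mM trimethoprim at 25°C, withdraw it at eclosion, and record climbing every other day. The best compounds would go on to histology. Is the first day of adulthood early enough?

Yes, provided you change the rearing. At 25°C, repression is incomplete and these flies emerge already climbing badly, so you would be ranking compounds on their ability to repair developmental damage. Grow them on 1 mM trimethoprim at 18°C until they eclose, which greatly reduces that leak. Compare them with control RNAi for day-1 climbing and, before induction, for mitochondrial defects, because climbing overlooks mild damage. Count anything already present as developmental. Start dosing when new adults go onto trimethoprim-free food at 25°C, and rank compounds by the decline that follows.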